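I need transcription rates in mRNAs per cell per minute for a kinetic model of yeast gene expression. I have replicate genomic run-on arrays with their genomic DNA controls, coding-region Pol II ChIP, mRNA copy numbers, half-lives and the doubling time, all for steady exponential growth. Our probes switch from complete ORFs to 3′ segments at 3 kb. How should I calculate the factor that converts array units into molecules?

You can get the factor from steady-state rates, but a single multiplier will carry any length distortion straight into your model. Yeast run-on values decline with ORF length more than ChIP values do, even after division by genomic DNA. Short genes would get synthesis rates that are too high relative to long ones, and patching the discontinuity at 3 kb would not cure that.

First, divide each run-on by the genomic DNA control from its own membrane, then normalize and average. Don't add a division by length. For genes measured in both assays, express log2 run-on and log2 ChIP as z-scores, storing the run-on log2 mean and standard deviation (SD).

Next comes the part that matters most. Handle the two probe designs separately, and in each fit lowess curves of z-score versus length for both assays. A 20% span is a starting point that you can enlarge for ragged curves. Calculate:

bias = run-on curve − ChIP curve

relative rate = 2^[(run-on z − bias) × SD + mean].

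This discards the excess slope while preserving gene-specific activity, which ChIP cannot supply because it also detects inactive polymerases. The fold error you would have passed to the model is 2^(bias × SD). Overlapping curves mean you can omit the correction.

Before scaling, make sure that the length dependence matches ChIP with no additional jump. See also whether rank correlations (Spearman) with independent occupancy data and H3K36me3 rise after correction.

Finally, with times in minutes, calculate:

steady-state rate = copies per cell × ln2 × (1/half-life + 1/doubling time).

Take roughly the 2,000 genes with the highest steady-state rates, find the factor that brings their relative rates onto that scale, and apply it to every gene. Ranks will not change.

Your parameters will assume uniform elongation speed and a genuine ChIP trend, and will include antisense signal if the probes are double-stranded. Validation covers just one yeast platform and does not isolate the correction's contribution.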